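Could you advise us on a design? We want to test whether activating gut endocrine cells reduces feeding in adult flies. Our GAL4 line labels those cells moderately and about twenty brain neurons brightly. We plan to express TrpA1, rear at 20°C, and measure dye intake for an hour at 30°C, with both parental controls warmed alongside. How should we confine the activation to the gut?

Most people would worry that heat itself changes appetite, but your warmed controls cover that.

I'd think harder about needing an entire group of cells switched off. Tools applied to a population often work in only some members, and the remainder can keep producing the effect you meant to remove. Cultured cells given several plasmids show a similar gap between supply and result: for unknown reasons, many express only some, so each plasmid needs its own reporter.

You would naturally supply GAL80 from a pan-neuronal promoter, but that doesn't guarantee repression in every neuron. Your bright brain cells are the likeliest escapers. If they suppress feeding, you would discount the brain and credit the gut.

I can only suspect this for your line. What is known is that subtraction varies with driver and cell type. One Cry-GAL80 copy shuts off DvPdf-GAL4 in two evening clock neurons while sparing PDF neurons that contain CRY, probably because there is too little GAL80 for their GAL4.

So try a neuronal GAL80, and image the combination with GFP beside siblings lacking it, at your assay age. Examine brain, nerve cord and gut, including fibres. Neuronal label should vanish while endocrine label remains. If neurons persist, try two copies or a GAL80 specific to them, and image again before measuring intake.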